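Dear student,

Whenever you test unlike things under one condition, you favour whichever happens to work best near it. People who simulate proteins meet this when they scale down all electrical charges by a customary factor. Magnesium binding comes out acceptably, but calcium binds too weakly, probably because real calcium keeps more of its charge. The protein then seems to prefer magnesium. Their remedy is to calibrate each ion against a simple, known binding partner.

Equal treatment, in other words, can build a bias into a comparison. Now to your proposal.

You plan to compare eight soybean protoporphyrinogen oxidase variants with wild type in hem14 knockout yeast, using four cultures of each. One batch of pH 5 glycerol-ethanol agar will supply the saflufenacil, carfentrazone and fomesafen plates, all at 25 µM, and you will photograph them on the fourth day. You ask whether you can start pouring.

Your three compounds are all being asked to perform in one medium, and any that it suits badly will seem weaker than it is. They are your ions, and the recipe is your scaling factor. Only about a fifth of saflufenacil is uncharged at pH 5, against nearly all at pH 3, and that is probably the form that enters cells. Your dose is low as well, since plates can need several hundred times the enzyme IC50. Wild type may well grow, concealing any resistant variants.

Please calibrate each herbicide on wild type first. Make batches at pH 3 and pH 6, adding acid after autoclaving and cooling. Run twofold dose steps at both, around 500 µM for saflufenacil and 100 µM for carfentrazone, with controls matched for pH and DMSO. Expect saflufenacil to favour pH 3 and carfentrazone pH 6, something the charge argument doesn't explain. Choose conditions that almost stop wild type.

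Unlike the ions, a herbicide may have no setting that works. If wild type keeps growing on fomesafen at both pH values, call nothing resistant, and test that compound on enzyme or plants.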